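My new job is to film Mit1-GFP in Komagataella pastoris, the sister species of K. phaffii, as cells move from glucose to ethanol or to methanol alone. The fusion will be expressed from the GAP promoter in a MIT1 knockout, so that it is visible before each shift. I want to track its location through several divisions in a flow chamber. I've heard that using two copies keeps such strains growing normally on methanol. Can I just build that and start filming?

Two copies are a sensible starting point. In K. phaffii methanol batch cultures, one GAP-driven copy leaves cells short of Mit1 and growing slowly, and two put growth right. But I have another species, a tag and continuous flow, so for me the rescue is only an expectation. Candida boidinii stays slow even with three copies of its counterpart. I could end up filming struggling cells, and healthy growth on glucose or ethanol wouldn't warn me.

I'll confirm two copies in three clones and make a control with one native-promoter Mit1-GFP. Including wild type will show whether the tag itself matters. All will get several days on my working methanol concentration with no other carbon, in flasks and in the chamber. If the GAP clones divide more slowly, I'll add a copy and try again.

Matching growth wouldn't prove normal regulation, since rescued K. phaffii still lacks its usual response to methanol concentration.

I'll film a GAP clone if it keeps up, and otherwise shoot the methanol shifts with the native-promoter fusion.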